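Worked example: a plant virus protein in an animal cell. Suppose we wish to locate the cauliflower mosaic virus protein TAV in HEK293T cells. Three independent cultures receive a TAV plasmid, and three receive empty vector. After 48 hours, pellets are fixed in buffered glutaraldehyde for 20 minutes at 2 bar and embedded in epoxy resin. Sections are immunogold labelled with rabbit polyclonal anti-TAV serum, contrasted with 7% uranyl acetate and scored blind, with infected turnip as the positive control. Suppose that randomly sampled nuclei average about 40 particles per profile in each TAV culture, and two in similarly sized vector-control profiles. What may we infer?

Let's put the two numbers on the board: about 40 particles per nuclear profile with TAV, and two without. Each particle marks where the probe stuck, so we first need to ask whether it could be sticking to something else.

A polyclonal rabbit serum can recognise human proteins, and gold conjugates can adhere to chromatin or resin. Infected turnip shows that the labelling works, but it cannot exclude either problem in HEK293T cells. The empty-vector cultures can, because they contain the same cell components and go through the same transfection, fixation, embedding and staining. They put that background at two particles, roughly 5% of our signal. To explain the result, it would have to rise twentyfold in all three TAV cultures. The profiles are similar in size and scored blind, so neither area nor expectation supplies that factor. TAV could conceivably induce a nuclear host protein that the serum happens to recognise, but that requires both a large induction and a coincidental cross-reaction, and nothing here points to either.

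Next, could we have moved the protein during preparation? Glutaraldehyde crosslinks proteins quickly, and 2 bar is far too little pressure to unfold them or disrupt nuclei. Fixation and epoxy embedding are much more likely to hide epitopes, lowering our counts, than to carry cytoplasmic protein into nuclei. And because we label sections, the antibody reaches exposed antigen without any permeabilisation of living or unfixed cells.

So we may infer that TAV, detected as immunoreactive protein, is present in the nuclei of transfected HEK293T cells at 48 hours, with labelling about twenty times background. Its arrival there needs no other viral protein or plant-specific factor. These counts do not tell us what fraction of the total is nuclear, how it enters or what it does there, but the nuclear localisation is well supported.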